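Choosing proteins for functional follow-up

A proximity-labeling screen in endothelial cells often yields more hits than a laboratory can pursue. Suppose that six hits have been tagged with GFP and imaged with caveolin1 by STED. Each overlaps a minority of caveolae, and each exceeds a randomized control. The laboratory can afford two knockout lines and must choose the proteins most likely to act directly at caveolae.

Label clathrin alongside each candidate and caveolin1 in the same sample, and score caveolae one by one before ranking anything. Caveolae frequently abut clathrin coats, so a coat protein and a true partner of a caveolar subset can both give about 20% overlap. Randomization and uniform membrane controls ignore this arrangement and can pass both.

1. Unroof cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA by squirting 2% paraformaldehyde through a 19-gauge needle. Postfix in 4% paraformaldehyde.
2. Apply an Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488. Use 592 nm depletion for Alexa488 and 775 nm for the others.
3. Calibrate scoring with parallel samples expressing cavin1, the positive reference, and dynamin2, the clathrin-associated reference.
4. Calculate occupancy, the fraction of caveolin1 spots with above-background candidate signal within about 75 nm of the center. Also score clathrin structures, including their rims.
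5. Recalculate occupancy for caveolae near and far from clathrin. Begin at one caveolar radius plus the resolution, roughly 100–150 nm from the coat edge. This safeguard is reasoned but unvalidated, so check whether the ranking survives other cutoffs.
6. Align and average about 100 caveolae and compare the candidate's radial profile with that of caveolin1. Examine single spots as well, since averaging weakens a signal confined to a subset.
7. Shortlist candidates that follow caveolae, remain present away from clathrin, and exceed both chance and dynamin2.

Before making knockouts, confirm the shortlist with antibodies against the endogenous proteins, and settle doubtful cases by correlating STED with platinum replica electron microscopy. How often clathrin causes false positives is unknown, but weak overlaps are most vulnerable. The assay describes bottom membranes of fixed cultured cells, and a rejected candidate may still bind briefly, sparsely, or too loosely to survive washing.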